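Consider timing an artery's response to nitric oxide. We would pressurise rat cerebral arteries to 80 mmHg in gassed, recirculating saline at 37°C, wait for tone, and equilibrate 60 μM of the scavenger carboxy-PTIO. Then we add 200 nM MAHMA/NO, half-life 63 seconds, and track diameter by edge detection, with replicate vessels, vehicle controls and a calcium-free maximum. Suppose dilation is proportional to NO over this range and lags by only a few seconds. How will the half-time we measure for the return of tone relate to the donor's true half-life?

We should measure a half-time close to the donor's true half-life, about 63 seconds, provided we take it from the falling phase of the response.

The reason is that the scavenger makes free NO short-lived. Without it, NO would accumulate in the bath, and recovery would reflect both release from the donor and the slower, less controlled losses to oxidation and the gas phase. Carboxy-PTIO reacts with NO at roughly 10,000 per molar per second, so at 60 μM it gives NO a lifetime of roughly one to two seconds. The concentration therefore settles quickly at the release rate divided by the removal rate constant. Since release is proportional to the donor remaining, we get an early peak, roughly several nanomolar, followed by a decline that halves every 63 seconds.

This requires removal to stay constant, so we should consider whether the scavenger could run down in a recirculating bath. Each donor molecule yields up to two NO molecules, making at most 400 nM in total. Against 60 μM scavenger, we would consume only around one per cent, which is too little to bend the decay curve noticeably.

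The artery then follows this decline. Because dilation is proportional to NO, halving the concentration halves the increase in diameter above the starting tone. A lag of a few seconds rounds off and delays the peak, but once that transient has passed, it leaves the rate of exponential decay unchanged. If we timed from the peak itself, we would get a value a few seconds too long, so we fit the decline from a little after it.

We thus expect about half the dilation to remain a minute into that decline, a quarter after two minutes, and tone to be almost fully restored after five to six minutes.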